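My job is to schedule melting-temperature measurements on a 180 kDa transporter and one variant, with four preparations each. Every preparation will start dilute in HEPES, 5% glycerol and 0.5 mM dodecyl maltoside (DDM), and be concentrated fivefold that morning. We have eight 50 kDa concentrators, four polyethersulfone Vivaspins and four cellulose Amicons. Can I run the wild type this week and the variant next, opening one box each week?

That would change the filter product just when I change the thing being tested. Equal ratings don't guarantee equal treatment of additives that form aggregates, so the buffer could change as well.

The Amicon samples would probably hold about three times as much free DDM. Any resulting shift in melting temperature would look like an effect of the mutation, and replication would only make it more convincing.

I can't argue that 70 kDa micelles stay behind in both. Retention goes by device and starting concentration: dilute DDM passes 50 kDa polyethersulfone, but reaches about 1.6 mM on 50 kDa cellulose or 30 kDa polyethersulfone. I'll order more 50 kDa Vivaspins, use them throughout and run both proteins each day. Beforehand, I'll spin buffer alone and assay feed, retentate and filtrate, which should all be near 0.5 mM.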